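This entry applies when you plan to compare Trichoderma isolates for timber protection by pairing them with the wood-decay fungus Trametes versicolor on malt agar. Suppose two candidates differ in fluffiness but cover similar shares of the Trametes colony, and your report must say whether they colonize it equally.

1. Photograph three or four plates per isolate on day five. This records spread but misses thickness and buried growth.
2. Harvest each whole Trametes colony with its overgrowth. Limited evidence from Trichoderma on Alternaria and Fusarium shows that matching coverage can hide heavier colonization, so check for that here.
3. Extract DNA and count Trichoderma copies by validated absolute qPCR. Specific primers exclude the host, though spores and dead cells still count.
4. If the measures agree, use coverage for these isolates, this host and this day. Otherwise, report both.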